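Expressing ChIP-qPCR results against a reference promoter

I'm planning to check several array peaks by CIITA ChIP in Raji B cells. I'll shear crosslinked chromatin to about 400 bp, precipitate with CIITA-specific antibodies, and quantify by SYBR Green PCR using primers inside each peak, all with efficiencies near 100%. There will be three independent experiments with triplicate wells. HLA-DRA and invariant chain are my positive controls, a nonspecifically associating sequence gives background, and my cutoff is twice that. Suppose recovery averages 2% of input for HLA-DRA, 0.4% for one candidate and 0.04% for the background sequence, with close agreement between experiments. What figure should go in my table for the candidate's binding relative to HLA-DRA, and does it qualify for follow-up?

With efficiencies near 100%, the recoveries can be compared directly: 0.4% divided by 2% is 0.20. Could the candidate simply be sticking nonspecifically? Your background sequence puts general carry-over at 0.04%, so this fragment would have to be ten times stickier in all three experiments, which is unlikely. Antibody cross-reaction would require another protein bound at that particular site. Nothing here suggests one, and confirming CIITA dependence in deficient cells belongs to the follow-up you are selecting for.

Your cutoff is 0.08% of input, which the candidate exceeds fivefold. Enter 20% of HLA-DRA binding in the table. At ten times background, the candidate clearly qualifies for follow-up.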